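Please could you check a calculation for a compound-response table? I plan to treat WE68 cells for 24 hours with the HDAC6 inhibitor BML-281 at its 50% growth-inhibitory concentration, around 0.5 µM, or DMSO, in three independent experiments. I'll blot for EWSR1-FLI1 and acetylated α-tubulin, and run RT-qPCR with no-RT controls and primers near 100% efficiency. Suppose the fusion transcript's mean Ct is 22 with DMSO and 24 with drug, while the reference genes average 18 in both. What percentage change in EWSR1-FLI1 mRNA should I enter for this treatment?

The detail that stands out is the dose. At around 0.5 µM, BML-281 is well above its biochemical potency against HDAC6 and could also inhibit other deacetylases. Acetylated α-tubulin will show that HDAC6 was engaged, without showing that this caused the fall in transcript. That would matter for a claim about mechanism, but your table records what the compound does at a stated concentration, and that number is the same whichever target is responsible.

The references are unchanged and the primers are near 100% efficient, so the standard calculation applies. With DMSO, ΔCt is 22 − 18 = 4. With drug, it is 24 − 18 = 6. ΔΔCt is therefore 2, and relative expression is 2^(−2) = 0.25. The treated cells have 25% of the control level, which is a 75% decrease. Normalizing to the reference genes already accounts for recovering less RNA from a growth-inhibited culture, so no correction for cell number is needed.

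Enter **−75%** for EWSR1-FLI1 mRNA, labelled as WE68 cells treated with approximately 0.5 µM BML-281 for 24 hours, relative to DMSO, with n = 3. For the uncertainty, calculate ΔΔCt separately for each experiment, find the confidence interval on that scale, and convert its limits to percentage changes.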